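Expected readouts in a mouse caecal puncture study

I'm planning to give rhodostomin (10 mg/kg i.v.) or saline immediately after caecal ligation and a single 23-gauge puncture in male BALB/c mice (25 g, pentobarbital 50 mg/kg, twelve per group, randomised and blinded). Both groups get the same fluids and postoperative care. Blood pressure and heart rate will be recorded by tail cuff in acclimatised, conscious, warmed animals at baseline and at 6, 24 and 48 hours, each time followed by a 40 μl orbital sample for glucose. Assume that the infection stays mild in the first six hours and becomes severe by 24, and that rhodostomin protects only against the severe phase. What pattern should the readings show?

The six-hour reading falls within recovery from pentobarbital and laparotomy, which can lower blood pressure, move heart rate either way and raise glucose through stress. A small early shift from baseline therefore need not be sepsis. However, both groups undergo the same procedures, and the anaesthetic will have worn off by 24 hours, when the important comparison begins. The four samples total 160 μl, roughly 9% of a 1.8 ml blood volume, spread over two days with fluid support and taken after each cuff recording. These shared effects are too small or brief to create or hide substantial protection against severe sepsis.

The groups should therefore overlap early and separate later.

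At baseline, both should have a systolic pressure of roughly 100–120 mmHg, a heart rate of roughly 500–700 beats per minute and a fed glucose of roughly 6–10 mM.

At six hours, they should still resemble each other, with pressure near or slightly below baseline, modest changes in heart rate, and normal or mildly raised glucose. The absence of a treatment effect here fits your assumption.

At 24 hours, the saline mice should be clearly hypotensive and hypoglycaemic, perhaps around 60–80 mmHg and 2–4 mM as rough guides. Their heart rate will probably fall too, because severely septic mice usually become hypothermic and bradycardic. Rhodostomin-treated mice should stay closer to baseline on all three measures, to a degree that depends on how complete the protection is.

At 48 hours, the saline mice should remain depressed or worsen, while treated mice stabilise or begin to recover. Report deaths, humane endpoints and unreadable cuff traces alongside the means, since losing the sickest controls can narrow the apparent gap.

Statistically, expect a treatment-by-time interaction, with no group difference at baseline or six hours and better-preserved pressure, heart rate and glucose with rhodostomin from 24 hours onward.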